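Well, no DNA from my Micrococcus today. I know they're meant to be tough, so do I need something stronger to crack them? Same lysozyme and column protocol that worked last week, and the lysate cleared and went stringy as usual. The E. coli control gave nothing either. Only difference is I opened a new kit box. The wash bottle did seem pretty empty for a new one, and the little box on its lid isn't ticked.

You don't need stronger lysis. Almost certainly, the ethanol hasn't been added to the new wash buffer. It ships as a concentrate, which explains the low level, and the box on the lid is for ticking once the ethanol is in. Without it, the wash releases your DNA from the silica and sends it into the waste. The clear, stringy lysate shows that the Micrococcus broke open, and the failed E. coli control points to a step they shared.

Add the volume of 96 to 100% ethanol printed on the label, using undenatured ethanol, then mix, tick and date the lid. If the kit has two wash buffers, check both. Having used some concentrate, you'll need slightly less ethanol, though a few preps' worth from a large bottle makes little difference. If you're unsure whether someone already added it, compare the liquid volume with the concentrate volume on the label first.

If you still have today's wash flow-through, the DNA may be in it. Try adding a tenth of a volume of 3 M sodium acetate and 0.7 volumes of isopropanol, spinning at full speed for 15 to 20 minutes, and washing with 70% ethanol. That's only worth doing for a precious sample. Otherwise, repeat with fresh cells and new columns, keeping your lysozyme treatment as it is and including the E. coli again.

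For a quick check before using more cells, put some spare DNA through the binding, wash and elution steps, saving each flow-through. If it still disappears with the corrected wash, check whether the binding step needs ethanol too, and whether the binding buffer has a precipitate that needs warming to dissolve. Should that fail, try any leftover buffers or columns from the old box to find the faulty component, and ask the supplier to replace it.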